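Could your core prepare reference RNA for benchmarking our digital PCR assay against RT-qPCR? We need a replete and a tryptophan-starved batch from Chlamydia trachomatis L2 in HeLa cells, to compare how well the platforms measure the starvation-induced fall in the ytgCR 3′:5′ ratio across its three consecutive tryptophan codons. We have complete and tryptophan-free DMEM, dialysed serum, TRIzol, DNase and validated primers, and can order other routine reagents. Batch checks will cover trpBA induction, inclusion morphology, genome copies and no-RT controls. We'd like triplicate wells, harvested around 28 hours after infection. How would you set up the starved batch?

A fall in the ytgCR 3′:5′ ratio depends on ribosomes stalling at the three tryptophan codons long enough for transcription to terminate prematurely. That requires a severe shortage of charged tryptophanyl-tRNA inside the bacteria. Tryptophan-free DMEM with dialysed serum removes the external supply, but HeLa cells keep releasing tryptophan through protein turnover, and slowly growing chlamydiae need little. A medium swap could therefore stress the organisms while leaving enough translation through the motif to keep the ratio near its replete value.

The proposed checks would not expose this. Induction of trpBA follows release of TrpR repression, which need not involve sustained stalling, while small inclusions and reduced genome copies show only that growth suffered. The batch could pass everything and still give the two platforms almost no difference to measure.

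Starving from the moment of infection might deepen the effect, but would sacrifice bacterial RNA yield. Interferon gamma would actively degrade host tryptophan, though it adds dependence on pretreatment timing and the responsiveness of your cells. Indolmycin is more direct because it inhibits the bacterial tryptophanyl-tRNA synthetase, and since it competes with tryptophan, your depleted medium should strengthen its action. A drug-assisted batch is suitable here because the benchmark needs a dependable difference between two RNA preparations.

I would order indolmycin and infect both sets of triplicates in complete medium without cycloheximide, which would spare host tryptophan. At about 14 hours, wash and move the starved wells into tryptophan-free DMEM with dialysed serum and indolmycin, starting at roughly 120 µM. Give the replete wells complete DMEM with the same serum and vehicle, then harvest both into TRIzol at 28 hours and treat the RNA with DNase. Before preparing the full batches, run this once at small scale and measure the ytgCR ratio itself by RT-qPCR. If it falls well beyond replicate scatter, proceed unchanged. If it does not, raise the indolmycin dose and hold production until it does.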